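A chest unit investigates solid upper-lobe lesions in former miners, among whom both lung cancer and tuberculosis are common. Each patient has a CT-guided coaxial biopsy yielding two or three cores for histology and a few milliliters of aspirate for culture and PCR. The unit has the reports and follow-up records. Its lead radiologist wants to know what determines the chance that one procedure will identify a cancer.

Cutting retrieves intact tissue from a few tracks, whereas suction gathers dislodged cells. Cutting fails when it crumbles or bypasses viable tumor, and suction fails when blood or necrosis hides the cells. Their failures therefore overlap only partly.

Let m be the fraction of cancers missed by cores. If microbiology receives all the aspirate, the overall miss rate stays at m.

Now examine some aspirate for tumor, and let r be the fraction of core misses it detects. Counting either positive result gives:

Combined miss rate = m × (1 − r).

Thus even a less sensitive specimen helps whenever r exceeds zero. With m near one in ten and r near one half, misses approach one in twenty.

Accordingly, aspirate through the introducer with a 10 mL syringe just before withdrawal, reserve sterile microbiology portions, and fix the remainder in formalin for a cell block. Do so routinely, because falsely benign cores can look adequate.

These approximate values rest on limited evidence. Estimate m × r locally as block-only cancers divided by all confirmed cancers, treating inadequate specimens as misses.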